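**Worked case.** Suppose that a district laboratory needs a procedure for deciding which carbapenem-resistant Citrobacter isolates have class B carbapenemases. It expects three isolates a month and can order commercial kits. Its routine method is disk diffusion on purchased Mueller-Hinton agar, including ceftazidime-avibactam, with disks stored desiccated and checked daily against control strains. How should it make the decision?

Deteriorating disks, the customary worry, are covered by the storage and daily checks.

The cheapest option would be to read an enzyme's absence from an inhibition zone. Such an inference holds only if the plate supplies everything the enzyme requires. Otherwise a producer can appear defenceless, while control strains without that requirement behave perfectly.

Class B enzymes are unaffected by avibactam but require zinc. In liquid media, some active producers test susceptible, apparently because zinc is limiting. The same is plausible on this agar, though it would have to be checked by comparing zones with direct tests. A wide zone could then wrongly clear a VIM producer, and referral for microdilution might merely endorse the error.

Ceftazidime-avibactam susceptibility thus makes class B less likely without excluding it. The laboratory should test all of these isolates with a lateral flow kit or PCR covering NDM, VIM and IMP, ideally before treatment, and tell clinicians that a positive isolate's susceptible result is unreliable. Mismatches should go to the EDTA-modified carbapenem inactivation method. Zinc is worth investigating if that shows an active metalloenzyme, whereas a PCR-positive isolate without activity should be sequenced for a broken gene.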